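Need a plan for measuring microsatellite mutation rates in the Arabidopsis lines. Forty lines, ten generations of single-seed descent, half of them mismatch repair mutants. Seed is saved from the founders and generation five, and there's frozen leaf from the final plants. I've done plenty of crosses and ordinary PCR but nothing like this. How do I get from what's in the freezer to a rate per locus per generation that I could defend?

Compare founders with final plants by fluorescent PCR and capillary sizing. Grow the founders, extract DNA, and pilot eight loci before scaling to about 50 long dinucleotide repeats in multiplexes. Run each founder alongside its descendants, since stutter can mimic one-unit changes, and exclude loci heterozygous in the founder.

Score blind and confirm every change from a fresh extraction. Use several generation-five seedlings per line to date changes and catch reversals.

Divide the changed allele copies (one per heterozygote, two per homozygote) by 2 × lines × loci × generations, counting only successful calls. This gives the rate per allele copy, and allows for mutations lost through selfing.

Report each genotype separately, bootstrapping lines for confidence intervals. Wild types may yield few events, so use exact Poisson limits there.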